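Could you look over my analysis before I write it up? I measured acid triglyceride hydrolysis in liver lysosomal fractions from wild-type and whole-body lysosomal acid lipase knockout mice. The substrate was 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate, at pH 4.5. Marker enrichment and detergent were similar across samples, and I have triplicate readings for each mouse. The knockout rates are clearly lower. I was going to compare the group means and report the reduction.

Your plan is sound. This comparison can mislead when the triolein is emulsified with phosphatidylcholine alone, because lysosomal acid lipase is then poorly activated and other acid lipases can make a knockout look normal. Your substrate already contains two negatively charged phospholipids, phosphatidylinositol and bis(monoacylglycero)phosphate, so the enzyme had what it needs. There is no reason to reformulate or repeat the assay.

1. Subtract the substrate blank from each reading, and convert to nanomoles of fatty acid per hour per milligram of protein.
2. Average the triplicates so that each mouse contributes one value.
3. Plot the individual animals, and compare genotypes with Welch's t-test if the distributions look reasonable.
4. Give the difference in means with its 95% confidence interval. The percentage reduction is 100 × (1 − knockout mean/wild-type mean).

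Label the measurement as total acid triglyceride hydrolase activity, and put the full emulsion composition in your methods. Some activity in the knockouts is expected from the other lipases and does not undermine your result.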